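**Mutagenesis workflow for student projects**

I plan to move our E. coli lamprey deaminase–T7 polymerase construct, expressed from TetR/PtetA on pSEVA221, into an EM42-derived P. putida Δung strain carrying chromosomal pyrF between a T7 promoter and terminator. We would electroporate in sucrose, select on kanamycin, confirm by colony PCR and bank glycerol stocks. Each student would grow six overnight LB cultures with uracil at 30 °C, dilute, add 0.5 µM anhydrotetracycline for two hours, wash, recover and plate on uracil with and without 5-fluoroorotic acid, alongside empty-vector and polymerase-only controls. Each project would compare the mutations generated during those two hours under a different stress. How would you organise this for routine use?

A colony on 5-fluoroorotic acid shows that a resistance mutation occurred, but not when, and these projects depend on assigning mutations to a two-hour window. The basic components are compatible. The RK2 origin of pSEVA221 replicates in P. putida, deleting ung preserves deaminated cytosines, and uracil supports pyrF mutants. Spontaneous resistance and any effect of T7 transcription alone are covered by the two controls.

Neither control, however, contains the deaminase, so neither reveals what it does before induction. Tight TetR repression in E. coli does not guarantee tight repression in P. putida, where repressor production and promoter activity may differ. Findings in this host vary between labs and cassettes, from good inducibility to almost no repression. Even a little fusion protein can repeatedly transcribe and damage pyrF, particularly without uracil excision. Mutants could accumulate from electroporation onward, enter the glycerol stock and multiply in the supplemented overnight cultures.

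That amounts to dozens of generations before induction, against roughly one to three during it. The full construct could greatly exceed both controls and show the expected C-to-T and G-to-A changes even though most mutations predated the stress. Six cultures from one stock could share the same inherited mutants, and apparent stress effects could reflect their survival or recovery. Residual enzyme after washing also blurs the window, but a fixed, short recovery makes that a smaller concern.

I would organise the work around one added precaution: measuring the full construct's background by plating each culture at time zero and carrying an uninduced half through the same stress and recovery. Run this on the banked stock before handing it to students, then retain it in every project. If induction raises the mutant frequency well above both baselines, roughly tenfold as a working threshold, proceed. Otherwise, the construct needs tighter regulation before it can support timed comparisons. Substantial leakage is plausible rather than certain, but I am confident the present controls would miss it.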